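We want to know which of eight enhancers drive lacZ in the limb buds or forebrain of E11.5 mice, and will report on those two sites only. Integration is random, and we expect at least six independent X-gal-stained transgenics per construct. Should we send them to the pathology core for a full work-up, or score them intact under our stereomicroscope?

Insertion-site artefacts are the usual fear, but six independent embryos give you room to require that three agree.

Judging an organ from the outside can mislead when its own colour competes with the stain, or when a neighbour can be mistaken for it. This probably explains why the blood-rich liver, lying under the heart, can appear negative in an E11.5 whole mount when it is active. Calling that organ inactive takes sections, prepared without xylene so that the blue doesn't dissolve.

Your calls, however, concern only limb buds and forebrain. Both are pale and in plain view, and you are making no claim about liver. Nothing here calls for routine histology, so take your second option. Photograph and score the intact embryos, and report positive over scorable counts for each site, stating that they were examined in whole mount.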